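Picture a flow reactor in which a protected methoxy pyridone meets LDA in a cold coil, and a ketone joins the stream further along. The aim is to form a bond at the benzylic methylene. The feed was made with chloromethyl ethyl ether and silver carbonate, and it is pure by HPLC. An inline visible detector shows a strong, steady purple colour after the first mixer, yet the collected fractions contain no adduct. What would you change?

Most people would lengthen the residence time, but check the feed first. With this chloromethyl ether, silver can protect nitrogen instead of oxygen, and that isomer can turn purple without adding. Find the protecting group's isolated methylene in the carbon spectrum. About 91 ppm means oxygen, and 71–78 ppm suggests nitrogen. If it is nitrogen, remake the feed in DMF without silver, using two equivalents of diisopropylethylamine and three of the carcinogenic chloromethyl ether, and isolate the O-isomer. The precedent is slim, so verify the ratio by NMR.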